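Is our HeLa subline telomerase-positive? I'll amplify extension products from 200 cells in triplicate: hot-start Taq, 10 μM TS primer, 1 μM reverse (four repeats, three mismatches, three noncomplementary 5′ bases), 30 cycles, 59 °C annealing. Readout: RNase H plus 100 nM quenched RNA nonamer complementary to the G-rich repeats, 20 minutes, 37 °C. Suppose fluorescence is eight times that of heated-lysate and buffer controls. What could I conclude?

I'll first check that the right strand accumulates. Telomerase adds G-rich repeats to TS, and TS is in tenfold excess, so any single-stranded surplus is the strand the probe binds. If 200 cells yield very roughly 100,000 to a million extension products, 30 cycles can bring them to around the reverse primer supply, which is a few times 10¹³ molecules in 50 µL. Even nanomolar amounts of accessible strand should suffice, because RNase H cleaves the probe and frees the target for reuse. The 100 nM probe could run out, but that would cap a positive signal without creating one.

Could primer dimers do it? I take that seriously with 10 µM TS, but hot-start Taq and the mismatched, anchored reverse primer suppress them. Both controls also contain the same primers, so dimers would have to form far more readily in every active lysate, which seems unlikely.

What about the lysate itself? I estimate that 200 cells carry a few tens of millions of genomic telomere repeats, roughly picomolar against 100 nM probe, and the heated control contains them too. Cellular RNases could cut the probe, but every sample passes through the PCR's repeated denaturation steps, so any that survive should contribute similarly in heated and unheated lysates. The heated lysate is no brighter than buffer, which shows that these contributions are small.

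I would conclude that the subline is telomerase-positive, since it contains a heat-sensitive activity that adds telomeric repeats to TS. I would report eightfold as signal over background, without treating it as a linear measure of enzyme activity.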